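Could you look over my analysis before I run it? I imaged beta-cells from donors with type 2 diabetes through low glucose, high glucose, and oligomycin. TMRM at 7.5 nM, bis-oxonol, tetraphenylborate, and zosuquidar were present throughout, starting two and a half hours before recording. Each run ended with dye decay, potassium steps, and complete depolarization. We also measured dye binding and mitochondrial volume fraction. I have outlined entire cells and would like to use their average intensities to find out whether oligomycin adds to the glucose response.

Averaging over entire cells is the standard approach, and its weakness appears with quench-mode rhodamine 123. There, oligomycin can reduce mitochondrial fluorescence that is supposed to stay fixed, creating a false hyperpolarization. Your TMRM concentration is below the quenching range, so your measurement makes no such assumption. Keep your outlines and proceed as planned.

1. Subtract background and extract both dye traces from each cell.
2. Calibrate plasma membrane potential from the bis-oxonol signal, using the potassium steps and complete depolarization. This matters because TMRM uptake depends on both membranes.
3. Apply the kinetic redistribution model, with your decay recording, volume fraction, and binding measurements, to obtain mitochondrial potential in millivolts.
4. Check the glucose response. About 35–45 mV is typical for beta-cells, although diabetic cells may respond less.
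5. Compare the oligomycin plateau with the preceding glucose plateau, and summarize the difference by donor.

If you find further hyperpolarization, you can report it as such. Diabetic beta-cells can have room to polarize beyond their response to glucose.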